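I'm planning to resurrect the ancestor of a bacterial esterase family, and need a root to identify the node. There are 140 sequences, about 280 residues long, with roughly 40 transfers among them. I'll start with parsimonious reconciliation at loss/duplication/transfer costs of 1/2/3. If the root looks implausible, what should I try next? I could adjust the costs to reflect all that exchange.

When a score chooses among rival histories, pricing an event by how common it is needn't improve the choice. Cheap moves may simply make wrong histories easier to justify, though that explanation is untested.

You have nearly 0.3 transfers per leaf, enough to drag a reconciliation root toward the tips. Discounting transfers tends to make rooting worse, and you could end up synthesising the wrong ancestor.

The useful adjustment is upward, to 1/2/5, but even that is preferable only up to about 0.05 transfers per leaf, or 0.1 with a nearly error-free tree. For your family, go straight to minimal ancestor deviation rooting, which uses branch lengths, after checking for strongly accelerated lineages that could mislead it. Keep that root even if its reconciliation cost is a few percent above the minimum, and select your node from it.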